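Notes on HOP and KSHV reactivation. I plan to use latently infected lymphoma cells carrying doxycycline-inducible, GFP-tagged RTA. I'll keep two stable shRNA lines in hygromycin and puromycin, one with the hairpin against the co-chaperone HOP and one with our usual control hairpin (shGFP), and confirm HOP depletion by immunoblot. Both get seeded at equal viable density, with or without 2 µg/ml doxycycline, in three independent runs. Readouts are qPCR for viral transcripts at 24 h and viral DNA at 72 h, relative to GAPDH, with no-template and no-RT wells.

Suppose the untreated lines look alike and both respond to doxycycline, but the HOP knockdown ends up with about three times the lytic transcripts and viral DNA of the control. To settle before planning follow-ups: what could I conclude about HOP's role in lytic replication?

The tempting reading is that HOP restrains lytic replication. That requires both lines to receive the same push into the lytic cycle, so the control hairpin must be inert in these cells.

Here it has a target. RTA is GFP-tagged, so provided the hairpin matches that GFP variant, shGFP will direct destruction of the whole fusion transcript. The control line would make less RTA after doxycycline, while the HOP knockdown line would make the full amount. RTA drives the lytic cascade, so even partial silencing could easily produce a threefold gap in transcripts and viral DNA, in exactly this direction.

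None of the planned checks excludes this. Untreated lines would look alike because the transgene is off. Both would respond because knockdown is incomplete and residual RTA can activate the virus's own copy. The HOP blot only confirms depletion, and three runs would repeat the same bias.

First, I should compare the hairpin with the tag sequence and blot for GFP-RTA early after induction in both lines and the parental cells. Then I should repeat with a non-targeting hairpin that matches nothing in the host, virus or construct. If a difference survives, a second HOP hairpin or a rescue would test its specificity.

As designed, I could not conclude that HOP restricts lytic replication. The likeliest explanation is that my control suppresses reactivation, leaving HOP's role undetermined.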